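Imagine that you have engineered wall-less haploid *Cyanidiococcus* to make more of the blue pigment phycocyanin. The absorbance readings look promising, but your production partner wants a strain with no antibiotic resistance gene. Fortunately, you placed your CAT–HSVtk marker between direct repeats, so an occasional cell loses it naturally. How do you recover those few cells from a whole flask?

Your choice of drug matters most. You might reach for ganciclovir because it works in *Galdieria*. In this relative, however, marked cells carry on multiplying and crowd out the ones you want. Withdraw chloramphenicol and give them 5-fluoro-2′-deoxyuridine, or 5-FdU, at ten micrograms per milliliter. Within a week, most marked cells should die while a wild-type control lives. Check that contrast yourself, because the recipe comes from just one genetic background. Then be patient. Your lifeless-looking flask should recover at around three weeks, when you can clone the survivors and confirm marker loss by PCR.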